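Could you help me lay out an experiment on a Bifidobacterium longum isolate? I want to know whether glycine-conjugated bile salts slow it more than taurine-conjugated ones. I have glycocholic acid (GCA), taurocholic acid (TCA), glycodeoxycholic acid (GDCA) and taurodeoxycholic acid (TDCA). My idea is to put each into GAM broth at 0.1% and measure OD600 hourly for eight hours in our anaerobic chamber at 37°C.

Check that your cultures will stay liquid before committing to those doses. GAM with 0.1% GDCA appears to set gradually into a solid, although that has not been tested systematically. If it happens, you could mistake a change in the medium for a response to glycine conjugates.

With Lactobacillus paragasseri JCM 5343, six hours of readings are feasible using 0.05% GDCA and the other three salts at 0.1%. Your organism and longer run need their own check.

1. Prepare GAM with no bile salt, 0.05% GDCA, 0.1% GDCA, and each of the other salts at 0.1%.
2. Make two tubes of each. Inoculate one at your assay density and leave the other sterile.
3. Incubate them in the chamber and tilt them hourly for the full eight hours. If only inoculated tubes thicken, repeat this for any strain you add later.
4. In the main experiment, confirm normal flow and pipetting at the last reading. Look for precipitate as well, since it adds to OD600.
5. Report every concentration. If GDCA is at half the dose of TDCA, better growth in GDCA does not show that it is the milder salt. Adding 0.05% TDCA to both pilot and assay would give you a matched pair.

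Should you need 0.1% GDCA or more and find that the broth thickens, use MRS agar with 0.1%, 0.25%, 0.5% and 0.75% bile salt. Score growth after five anaerobic days at 37°C, making sure your isolate grows on a bile-free plate. This gives a minimum inhibitory concentration but no growth curve.

Why would GDCA solidify the broth? The cause is unknown. The deoxycholate core alone does not predict it, since TDCA shares that core and is usable at 0.1%.

Plan on 0.05% GDCA, return to 0.1% if those pilot tubes stay fluid, and go lower if both doses thicken.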